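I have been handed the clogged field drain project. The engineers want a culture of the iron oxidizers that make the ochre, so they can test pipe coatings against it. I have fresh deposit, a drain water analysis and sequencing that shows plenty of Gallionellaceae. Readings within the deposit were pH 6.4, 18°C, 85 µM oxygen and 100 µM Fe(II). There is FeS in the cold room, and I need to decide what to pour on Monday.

A rushed culture could give the engineers the wrong bacteria. Soft agarose would offer far less oxygen and iron than the drain does, and might feed heterotrophs. Liquid over flat FeS would let cells sink with their rust onto a nearly oxygen-free surface. Above all, I need an FeS-free landing place with drain chemistry.

First I will copy the drain's Na, K, Mg and Ca, confirming by conductivity. I will supply 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals, and set pH and alkalinity with bicarbonate and CO2 after autoclaving.

Each 10 mL screw-cap tube gets 1–2 mL of sterile medium with 0.5% agarose, left for 30 minutes. I will autoclave equal volumes of FeS suspension and medium with 1.3% agarose, lean the tube at 45°, and let 0.5–0.8 mL harden on one side. Some base must stay uncovered, since that shelf is the whole point. Then comes 4 mL of agarose-free medium. I will leave air on top, as the bottom receives less oxygen than the surface.

Before using any ochre, I will track sterile tubes for two weeks, with a microelectrode for oxygen and a colorimetric assay for Fe(II), both at shelf level. I expect roughly 70–80 µM oxygen and 40–150 µM Fe(II). If they stray from the drain values, I will change plug size or liquid depth.

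Next I will add 100 µL of ochre diluted 10^-4 to 10^-6 and allow 14 dark days at 18°C. I will rank shelf precipitates by the qPCR ratio of Gallionellaceae to total bacterial 16S copies, remembering that copies are not cells. The best tube goes through three or four dilution series to 10^-7, followed by a purity check.

This design rests mostly on one warm spring, and it can miss the dominant lineage. I will compare my culture with the drain sequences before handing it over.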